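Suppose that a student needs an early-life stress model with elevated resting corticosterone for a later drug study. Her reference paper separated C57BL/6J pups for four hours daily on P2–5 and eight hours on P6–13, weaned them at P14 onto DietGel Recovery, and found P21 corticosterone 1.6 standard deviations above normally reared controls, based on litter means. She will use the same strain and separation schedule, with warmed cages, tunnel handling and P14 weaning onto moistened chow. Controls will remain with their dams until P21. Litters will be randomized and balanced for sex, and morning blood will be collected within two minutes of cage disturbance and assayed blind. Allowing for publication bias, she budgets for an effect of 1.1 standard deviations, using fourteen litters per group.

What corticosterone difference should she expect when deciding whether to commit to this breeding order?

Reducing 1.6 standard deviations to 1.1 allows for a published estimate being too optimistic. It still supposes that the student is repeating the treatment that caused the effect. The strain and separation schedule match, but the food from P14 to P21 does not, and that is the entire week before blood is collected.

Why should the food matter? A P14 pup is only beginning to eat solids, so after weaning its nutrition depends on what it can manage from the dish. DietGel Recovery is a water-rich supplement intended for short-term support, and is not equivalent to a complete growth diet. If it was the reference pups' main food, they may have been short of energy and protein. Corticosterone rises during underfeeding to help maintain blood glucose, so some of the reported difference could have reflected hunger at the time of sampling. Moistened chow might remove that contribution. Alternatively, very young pups might eat it less readily and fare worse. In either case, the published number belongs to separation, early weaning and gel together, and cannot tell us how much each contributed.

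Now consider the other suspects. Sampling within two minutes largely precedes the hormonal response to disturbance, and morning collection limits daily variation. Randomization, sex balance and blind assays address bias, while using litter means avoids counting siblings as independent. Warming and gentle handling could soften the stress, though we are not told that they differ from the reference. The diet is the change we know about.

What follows for the order? Fourteen litters per group gives roughly 80% power at 1.1 standard deviations, but only about 25% at 0.5. If the pups thrive on chow, she should expect a difference below 1.1, possibly near zero. That direction is a reasonable inference, but we cannot put a trustworthy number on it.

She should therefore defer the full order and run a small pilot, splitting about four separated litters between the two foods at weaning, alongside normally reared controls, with daily weights and P21 corticosterone. This will not measure the effect precisely, but can expose a large dependence on diet. She should commit only if chow-fed pups grow adequately and still show a clear elevation.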